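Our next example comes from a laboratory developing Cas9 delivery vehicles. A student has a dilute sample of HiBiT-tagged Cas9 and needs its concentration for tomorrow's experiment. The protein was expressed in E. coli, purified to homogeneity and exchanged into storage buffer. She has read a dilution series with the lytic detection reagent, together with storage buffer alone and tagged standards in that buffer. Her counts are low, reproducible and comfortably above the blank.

Subtract the buffer blank and read the concentration from the standard curve. Choose the wells that lie in the linear range, multiply each result by its dilution factor, and average them once you have seen that they agree. For the faintest wells, apply the usual detection limit of three standard deviations above the blank.

Now, some of you will hesitate over a weak HiBiT signal from a delivery cargo. When would you be right to? If this Cas9 were in a preparation of MMLV particles coated with VSV-G, the particles could contribute light regardless of the tag. Neither buffer nor medium from untransfected cells would expose that contribution, and you would have to judge the sample against an equal input of untagged particles.

But look at where her protein came from. It was purified from bacteria, and the tube holds Cas9 and buffer. There are no particles to account for, and her blank already matches the liquid surrounding the protein. Low counts alone are no reason to make particle controls. She can calculate the concentration from today's plate and use it tomorrow.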